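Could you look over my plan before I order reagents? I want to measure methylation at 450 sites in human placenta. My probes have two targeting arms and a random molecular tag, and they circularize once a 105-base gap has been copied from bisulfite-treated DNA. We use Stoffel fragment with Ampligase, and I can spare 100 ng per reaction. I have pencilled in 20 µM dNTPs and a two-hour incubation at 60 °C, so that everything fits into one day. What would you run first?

I would cut the dNTPs to 50 nM and fill for 16 hours at 50 °C. That looks like starvation by kinetic standards, but faster synthesis need not favor correct circles over empty or chimeric ones. Raising dNTPs can actually reduce inserts, and short, hot fills also do worse.

Denature your DNA with 25 pM of each probe, then anneal for an hour at 54 °C and another at 50 °C. Add preheated mix to give 25 µL containing the dNTPs, 5 U Stoffel fragment, 1.25 U Ampligase, 0.5× Ampligase buffer, 1 mM NAD+ and 375 mM betaine.

Labs disagree about this, and some succeed with more nucleotide, so first cross 5, 50 and 500 nM with 50 and 53 °C using the whole pool. Sequence all six libraries, counting reads with under five bases between the arms as empty. Shortlist the insert-rich conditions and keep whichever covers the most sites. Deduplicate by tag and validate against another assay. Without rebalancing, plan on roughly 225 usable sites.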